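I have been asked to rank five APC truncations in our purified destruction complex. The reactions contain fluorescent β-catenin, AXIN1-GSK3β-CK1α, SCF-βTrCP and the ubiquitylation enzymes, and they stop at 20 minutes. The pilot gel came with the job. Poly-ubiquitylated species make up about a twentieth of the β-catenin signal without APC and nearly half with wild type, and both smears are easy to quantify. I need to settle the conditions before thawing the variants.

Most people would keep the pilot conditions and run the panel. Is there any reason I shouldn't?

That plan fails when the AXIN1-kinase complex drives much of the ubiquitylation by itself. With half the substrate converted without APC, nothing can stimulate more than twofold, and partly active truncations look dead. I would then partially inhibit GSK3 with CHIR-99021 in every tube to lower the baseline.

But my no-APC lane sits at a twentieth. It is measurable, wild type is roughly ninefold above it, and substrate remains. An intermediate variant has plenty of room to show itself, so I will keep the conditions and add no inhibitor.

I will run all five truncations beside wild type and no APC in three independent experiments, omitting the AXIN1-kinase complex for my negative control. In the β-catenin channel, f is the signal above the mono- and di-ubiquitylated bands divided by the lane total. Each variant gets the score [f(variant) − f(no APC)]/[f(wild type) − f(no APC)], and those I cannot separate will share a tier.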